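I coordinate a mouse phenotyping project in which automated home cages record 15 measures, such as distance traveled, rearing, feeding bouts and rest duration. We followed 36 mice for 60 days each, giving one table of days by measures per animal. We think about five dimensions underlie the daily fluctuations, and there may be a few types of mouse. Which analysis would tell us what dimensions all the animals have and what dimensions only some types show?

Treat each mouse as a group and its days as observations, and use common and cluster-specific simultaneous component analysis. It makes some dimensions identical across animals and shows whether the fit suffers.

Comparing 36 individual PCAs would exaggerate individuality. Each would reflect the accidents of those 60 days, and its rotated axes could mix universal behavior with type-specific behavior. A dimension that is exactly shared can easily show congruence around .9 after optimal rotation and be rejected by a .95 rule.

Begin by standardizing each measure within each mouse. Set Q = 5 components, and repeat later with your next most plausible number.

Describe mouse i of type k by Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. The Q−s columns of C apply to everyone, while the s columns of Bₖ apply to that type. Each animal's scores Fᵢ are uncorrelated with variance one.

To fit this, draw initial values for C from the pooled records and for Bₖ from what remains in each type. Decompose Xᵢ[C, Bₖ] = UDVᵀ by SVD, giving Fᵢ = √60·UVᵀ. Get a new C by regressing all records on the common scores, and a new Bₖ by regressing that type's records on its specific scores. Continue until improvement stops.

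To discover the types, reassign every mouse to whichever fits it best and refit until membership is stable. Run 25 random partitions and one taken from the fully specific model, and retain the best. Choose the number of types at the scree elbow of the fully specific fits.

Your answer comes from varying s between 0 and Q. Calculate R(s), one minus the ratio of residual to total sum of squares, and favor the s where [R(s)−R(s−1)]/[R(s+1)−R(s)] peaks. Beyond it, freeing more dimensions buys little. View the whole curve as well, since the formula excludes both extremes.

Present C as the shared dimensions, rotating it apart from the Bₖ, once you have compared starts and nearby models. Be cautious about the exact split, because similar type-specific dimensions can merge into C. The model also cannot capture correlations between shared and type-specific scores.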